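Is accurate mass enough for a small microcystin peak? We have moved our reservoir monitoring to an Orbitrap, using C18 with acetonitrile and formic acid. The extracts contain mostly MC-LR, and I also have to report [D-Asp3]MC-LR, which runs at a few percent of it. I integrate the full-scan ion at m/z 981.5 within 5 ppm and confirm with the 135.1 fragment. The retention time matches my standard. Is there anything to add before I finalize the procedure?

**Best answer:** Add targeted MS/MS, because resolving power cannot separate identical formulas. MC-LR can be accompanied by dmAdda variants, isomers of your analyte that lack an Adda backbone methyl. Some coelute with it on C18 and also give 135.1 and 213.1, so your checks can pass on an inflated peak.

Isolate 981.5, quantify on the 539.3 fragment and qualify on 375.2, taking exact masses from your standard. These ions locate the missing methyl, and 599.4 adds confirmation. Also extract their counterparts 14 Da away, at 553.3, 361.2 and 585.3. Coincident peaks under the analyte indicate dmAdda variants. Make sure you resolve [Dha7]MC-LR, which also gives 539.3 and elutes about where MC-LR does.

In real extracts, calculate separate concentrations from 539.3, 375.2 and 135.1 against the standard. The first two should agree, and a higher third suggests hidden isomers. Redetermine your quantitation limit, since the selective fragments are weaker.

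The variants' typical abundance is uncertain, and they were assigned without authentic standards, so verify the fragments and elution order on your system.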